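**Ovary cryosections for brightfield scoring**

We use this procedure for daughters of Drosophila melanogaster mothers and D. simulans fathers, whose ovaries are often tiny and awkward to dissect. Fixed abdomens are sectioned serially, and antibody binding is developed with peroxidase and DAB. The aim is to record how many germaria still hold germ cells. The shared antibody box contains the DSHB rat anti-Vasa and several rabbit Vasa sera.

1. Test the sera on sections from each parental species, and use one that labels germaria in both. This choice matters most. Hybrid germ cells have shown only simulans Vasa through stage 3, and the rat monoclonal cannot bind it, so occupied germaria can stay blank.
2. Time DAB development on hybrid germaria, because their signal may be faint. Older chambers acquire melanogaster Vasa and turn brown even with the unsuitable antibody.
3. Double-label spare sections fluorescently with the serum and the monoclonal. The fraction of serum-positive germaria that the monoclonal leaves unstained estimates its error. Repeat this for new strains or ages, because the expression pattern rests on one cross.
4. Follow each blank germarium through its sections, and check neighboring sections with Traffic jam and alpha-spectrin. These reveal somatic cells and germline spectrosomes or fusomes, respectively, so true loss is confirmed independently.
5. Record occupied germaria out of the total examined, together with the antibody and how specimens were chosen, since both affect the figure.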